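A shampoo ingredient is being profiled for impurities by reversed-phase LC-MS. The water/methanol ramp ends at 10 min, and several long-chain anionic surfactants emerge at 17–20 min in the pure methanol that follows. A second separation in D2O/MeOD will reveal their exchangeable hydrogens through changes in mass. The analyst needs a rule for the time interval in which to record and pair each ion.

Retention reflects migration accumulated over the run. A steep ramp probably masks solvent differences by forcing elution, whereas a hold lets them accumulate, though this explanation is unproven. Polar-headed, long-tailed surfactants can consequently advance up to about ten minutes in D2O/MeOD, sharpening near the ramp's end, G. Others retain their normal time, T. A window centred on T covers only the latter, so record and pair from G − 2 min to beyond T, here about 8–22 min. Evidence across columns is lacking, so verify with late surfactant standards in both eluents.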